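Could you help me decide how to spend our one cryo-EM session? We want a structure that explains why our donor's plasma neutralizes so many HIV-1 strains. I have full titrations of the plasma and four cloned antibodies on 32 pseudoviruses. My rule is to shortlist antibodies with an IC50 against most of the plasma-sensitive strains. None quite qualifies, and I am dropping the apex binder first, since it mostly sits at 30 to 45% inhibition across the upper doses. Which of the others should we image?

Keep the apex binder for now. A curve that flattens below 50% has no IC50, so your rule could discard the very specificity you want.

Refit all four antibodies with a free plateau T, midpoint m and slope h. Score every virus at absolute 20% inhibition, IC20 = m × [20/(T − 20)]^(1/h), counting only reproducible crossings within your doses. An irrelevant antibody must stay negative, and weak neutralizers must stay narrow. Favor the candidate whose sensitive strains overlap the plasma's and whose IC20 falls as ID50 rises. Confirm with epitope mutants before imaging.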